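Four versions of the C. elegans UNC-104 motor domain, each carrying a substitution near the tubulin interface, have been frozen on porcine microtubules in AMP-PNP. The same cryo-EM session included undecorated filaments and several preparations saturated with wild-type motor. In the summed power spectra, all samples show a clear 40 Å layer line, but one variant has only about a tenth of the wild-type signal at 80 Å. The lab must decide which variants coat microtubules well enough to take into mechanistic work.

**Question 1. What could explain the faint signal, and can the spectrum decide between the explanations?**

The variant may occupy few sites, or it may occupy many while shifting about on them. A simple model makes the intensity proportional to f² × exp(−4π²σ²/80²), in which f is occupancy and σ is the root-mean-square displacement along the axis in ångströms. A tenth of the signal fits rigid heads on about a third of the sites, but also a full lattice with nearly 20 Å of displacement. The line cannot distinguish these, even after normalization to the 40 Å signal.

**Question 2. How can the lab find out how much motor is present?**

It should use real-space averages, where movement spreads a head's density but largely preserves the total. After inspecting the images for ragged coats and logging the damaged filaments it excludes, the lab should align and add up the remaining segments. Picking only visibly decorated ones would inflate the answer.

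Each sum is averaged down its length and scaled to the tubulin wall, using equivalent protofilament numbers and defocus. The crucial step is to integrate across the whole outer zone that displaced heads could reach, because blurring lowers the peak. With that integral called M, the controls give coverage as C = (M − M_bare)/(M_saturated − M_bare). Variation among the saturated preparations sets the pass mark, and bootstrapping the micrographs supplies the uncertainty.

**Question 3. Which variants should go forward?**

All those with ample outer density qualify. A strong 80 Å line then identifies an ordered coat, while a faint one identifies a disordered coat that is unlikely to reach high resolution. Only variants that also lack density are candidates for removal.

Evidence for this scoring is limited, and averages can lose the most mobile heads. Any mismatch or borderline rejection should be checked by co-sedimentation in the imaging buffer with AMP-PNP, including a spin without microtubules to reveal aggregation.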